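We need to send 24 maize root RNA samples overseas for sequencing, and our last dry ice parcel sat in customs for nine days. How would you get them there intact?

I'd send them dry at room temperature in RNA stabilisation tubes, such as GenTegra RNA or RNAstable, so a customs delay of a few weeks shouldn't matter. Check first that the facility accepts them.

Treat the RNA with DNase, record concentration and integrity, and load 1 to 2 µg per tube. Dry completely following the maker's instructions, ideally in a SpeedVac without heat, then seal in a foil bag with desiccant. Include the rehydration volumes, and keep half of every sample at minus 80 °C. If you have time, leave a spare dried sample on the bench for two weeks and check its trace.

The cheaper alternative is to add 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 to 3 volumes of ethanol, and ship the precipitate in screw cap tubes. It travels well, though it's less assured in prolonged heat and the ethanol falls under dangerous goods rules. If the facility insists on frozen RNA, use a courier that replenishes dry ice during customs holds, such as World Courier.

Paperwork is often what causes the delay, so have the recipient confirm permit requirements and approve the invoice beforehand. Describe the contents as purified, noninfectious Zea mays RNA for research, containing no seeds or tissue, and ship on a Monday.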